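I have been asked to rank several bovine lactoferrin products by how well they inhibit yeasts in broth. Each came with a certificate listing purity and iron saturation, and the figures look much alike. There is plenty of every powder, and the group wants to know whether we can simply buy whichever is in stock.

The certificates tell me about spare iron capacity, but I also need fragment content. Intact material can need roughly 16 times the dose of fragment-rich powder, although the evidence is limited and correlational. I will run gels at 2 and 100 μg per lane, since overloading exposes minor fragments. Next I will measure inhibitory concentrations for every product as supplied, stripped of iron and loaded with it, rechecking protein first. If loading abolishes activity, that only shows iron matters. A gap above twofold between stripped products would tell me that source matters too.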